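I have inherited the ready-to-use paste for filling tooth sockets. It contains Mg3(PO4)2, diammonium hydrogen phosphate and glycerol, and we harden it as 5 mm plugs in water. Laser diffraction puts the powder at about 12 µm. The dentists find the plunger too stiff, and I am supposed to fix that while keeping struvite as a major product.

My instinct is to grind the lot, but where does the water come from? It all has to soak in, and fines seem to hinder that even in little plugs. I could lose nearly all my six-water struvite to one-water dittmarite, gain no conversion, and end up with a stiffer plunger too. So I will leave three quarters of the Mg3(PO4)2 alone and take only the remainder to 3–4 µm. Even that will sacrifice some struvite. Support beyond one formulation is lacking, so I will compare plateau force and refined phase fractions against our current paste.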